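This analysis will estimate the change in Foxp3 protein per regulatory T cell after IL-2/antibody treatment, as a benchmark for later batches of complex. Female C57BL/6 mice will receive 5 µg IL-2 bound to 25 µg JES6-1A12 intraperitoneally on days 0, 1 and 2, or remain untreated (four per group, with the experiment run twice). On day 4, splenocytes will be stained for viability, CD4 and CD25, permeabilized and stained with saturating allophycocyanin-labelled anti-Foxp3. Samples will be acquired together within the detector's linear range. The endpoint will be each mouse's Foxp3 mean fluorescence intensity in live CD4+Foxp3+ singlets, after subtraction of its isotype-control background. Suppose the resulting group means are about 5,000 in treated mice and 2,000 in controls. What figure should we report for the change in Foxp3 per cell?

With saturating antibody and a linear detector, the background-subtracted fluorescence of each cell is approximately proportional to the total Foxp3 it contains. Gating on Foxp3+ singlets means that an increase in the number of regulatory T cells will not itself raise the mean.

IL-2 complexes drive these cells to divide, so the treated samples will probably contain more large cells, which could be brighter partly because of their size. That would matter if we were estimating Foxp3 concentration or claiming selective upregulation. Our endpoint, however, is the amount per cell, and a larger cell holding more Foxp3 is a real part of that change. Extra autofluorescence is slight in the allophycocyanin channel, and it is largely removed, along with nonspecific binding, by each mouse's isotype subtraction. No size correction is needed.

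We will therefore divide 5,000 by 2,000 and report **an approximately 2.5-fold level of Foxp3 per regulatory T cell, or a 150% increase**, on day 4. This ratio, with a confidence interval calculated from the individual mice and allowing for experiment, will be the benchmark for later batches.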